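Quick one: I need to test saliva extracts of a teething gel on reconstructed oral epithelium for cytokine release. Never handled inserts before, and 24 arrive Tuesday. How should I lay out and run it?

I'd run six groups of four: untreated, artificial saliva alone, extract at 100%, 50% and 25% (diluted in the same saliva), and an irritant control such as 0.5% SDS. Follow the supplier's volumes where they differ from these.

1. On Tuesday, use sterile forceps to move the inserts into six-well plates containing 0.9 mL warm medium. Remove clinging agarose, avoid bubbles underneath and rest overnight at 37 °C and 5% CO2.
2. On Wednesday, mix gel at 0.2 g/mL in sterile artificial saliva for an hour at 37 °C. Centrifuge and check the pH.
3. Replace the medium and apply 40 to 100 µL on top without touching the tissue. Expose for two hours, staggering inserts a minute apart.
4. Rinse gently with PBS, blot and return to the same wells until 24 hours after dosing.
5. Collect the medium, spin and freeze aliquots at -80 °C for IL-1-alpha, IL-6 and IL-8. Compare extracts with saliva alone, and report that against untreated. Tissues usually tolerate artificial saliva well, but it may shift baseline cytokines even with normal viability.
6. Run MTT on the same inserts (1 mg/mL, three hours, isopropanol extraction, 570 nm), because dead tissue can give misleadingly low IL-6 and IL-8.

Before Tuesday, check whether the extract alone turns MTT purple. If it does, ask the supplier for killed tissue controls.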